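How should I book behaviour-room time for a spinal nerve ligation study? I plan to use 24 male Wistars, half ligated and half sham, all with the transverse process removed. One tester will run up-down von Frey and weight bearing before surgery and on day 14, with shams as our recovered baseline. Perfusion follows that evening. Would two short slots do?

Variation between testers usually complicates booking, but you have only one.

Your timetable does assume that a heavily manipulated group can represent normal. If the manipulation has effects resembling the treatment's, they get written off as background. Worm biologists face this with L-glucose, a supposedly inert sugar control that can trigger the very response they are studying.

For you, the manipulation is bone removal, and you could understate the ligated rats' departure from normal. At two weeks, shams can stand and withdraw normally yet overreact to painful forces on the operated side. Results conflict across labs, so check before perfusion ends your chance.

Book two longer sessions, with room for age-matched naive rats. Each hind paw needs ascending filaments to about 100 g, five applications each, at least five seconds apart, graded 0 to 4 for intensity. Compare the change in area under the above-threshold curve between shams and naives. Twelve per group may miss an excess, so if the confidence interval is wide, report the shams as surgical controls without claiming recovery.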